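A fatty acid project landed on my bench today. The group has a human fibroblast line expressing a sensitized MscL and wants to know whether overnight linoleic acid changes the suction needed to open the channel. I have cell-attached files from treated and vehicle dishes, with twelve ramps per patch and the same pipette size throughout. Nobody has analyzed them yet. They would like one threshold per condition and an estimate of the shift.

The natural first move is to score ramp one, or average all twelve. Either could bury a shift. In intact cells, the cytoskeleton probably takes some early strain, giving sputtering partial responses at high suction that say little about channel sensitivity. Full responses often take over later, sometimes at not much over half the pressure.

So I'll sort before measuring, with treatment and pressure hidden. Small bursts count as partial, while large, low-noise currents that snap shut count as full. Sweeps that don't recover to baseline go out. Then I'll read pressure at current onset, average by class within each patch and estimate the shift from full responses, cell by cell. Patches lacking them get no stand-in value. I'll report their frequency, the partial thresholds and the ramps needed to convert, since treatment might alter those too.

I'm extrapolating from thin evidence in neurons, so I must see whether fibroblasts show both classes and whether full thresholds settle. I'll also request excised patches, which should match them, and identically cycled reporter-only controls.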